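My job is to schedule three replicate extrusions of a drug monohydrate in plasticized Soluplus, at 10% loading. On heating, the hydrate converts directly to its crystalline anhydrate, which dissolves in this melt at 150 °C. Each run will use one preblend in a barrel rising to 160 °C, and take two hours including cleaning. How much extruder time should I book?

A hydrate will be drying out before its polymer has melted, and that gives me pause, because a fleeting state can vanish while its carrier is still unready. Carbamazepine dihydrate probably becomes disordered on dehydration, then recrystallizes before a preblend is fluid. It is better fed separately into premelted, cooled polymer just before a kneading block, and arranging that would lengthen my booking.

But that loss requires a disordered interval, and this hydrate goes straight from one crystal to another. Wherever I introduce it, the polymer will have the same anhydrate to dissolve, and the hot zones are there to do that. Feeding it late into a cool melt would rescue nothing.

I'll keep the single feeder and the rising profile, weigh out three independent preblends, and book six hours.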